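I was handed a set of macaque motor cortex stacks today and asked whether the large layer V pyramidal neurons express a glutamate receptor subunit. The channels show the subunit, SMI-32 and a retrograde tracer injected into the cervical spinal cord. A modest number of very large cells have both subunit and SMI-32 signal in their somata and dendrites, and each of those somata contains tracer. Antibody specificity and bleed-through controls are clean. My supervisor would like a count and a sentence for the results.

My first thought is to ask what the cell identity rests on. Overlap with SMI-32 can mislead when it is the only reason for calling a few large cells pyramidal, because the antibody also labels some big multipolar neurons that are probably interneurons. A receptor confined to interneurons could pick out just those cells. In that situation I would hold back the name until I had traced their shapes and tried an independent marker such as neurogranin.

Here, though, every double-labeled soma contains tracer carried back from the spinal cord. Cortical interneurons do not send axons there. These are corticospinal neurons, which are pyramidal, so an additional marker series would tell me nothing I need.

I will score them in the ordinary way. I will set thresholds from the controls, confirm in single optical planes that the subunit signal belongs to each cell, and count each soma once. My sentence will say that layer V corticospinal pyramidal neurons in this sample are immunoreactive for the subunit, and I will give the count beside it.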